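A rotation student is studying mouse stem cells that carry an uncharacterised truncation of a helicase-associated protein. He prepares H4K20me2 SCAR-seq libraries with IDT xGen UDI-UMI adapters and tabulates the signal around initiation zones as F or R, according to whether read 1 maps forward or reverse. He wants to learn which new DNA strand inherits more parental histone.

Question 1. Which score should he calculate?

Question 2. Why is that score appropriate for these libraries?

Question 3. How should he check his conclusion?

Answer 1. He should use **(R − F)/(R + F)**, making sure that no other step swaps the strands.

Answer 2. These adapters reportedly cause the nascent strand's complement to be read, so nascent forward fragments count towards R. The standard (F − R)/(F + R) would silently exchange leading and lagging.

Answer 3. Since the evidence is only a methods note, he should put MCM2-2A cells through the same preparation and analysis. Their H4K20me2 should strongly favour the leading strand. An apparent lagging preference means that his sign is wrong.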